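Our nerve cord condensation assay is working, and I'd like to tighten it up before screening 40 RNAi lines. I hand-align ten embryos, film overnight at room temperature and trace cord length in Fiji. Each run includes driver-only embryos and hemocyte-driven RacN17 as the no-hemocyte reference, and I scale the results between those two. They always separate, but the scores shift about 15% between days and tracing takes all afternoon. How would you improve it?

I'd fix the temperature, measure fewer frames and change your no-hemocyte reference. Overnight room temperature is the likeliest source of drift, since a couple of degrees noticeably changes developmental rate. Hold the stage at 25°C, leave a logger beside the slide and use one-hour egg collections. Define time zero by a landmark independent of the cord, such as completion of dorsal closure.

Use your existing movies to find the time when the controls separate best, then measure only that frame and the starting frame. If final length divided by starting length reproduces your current scores, drop the full tracing. A Fiji macro that opens those frames under coded names and saves your segmented line should cut the job to minutes. If you need rates, take a kymograph along the cord.

RacN17 traps hemocytes in the head, where they keep depositing collagen IV. It deforms the cord and blocks shortening more than hemocyte absence does, so real hits will look weak on your scale. Use srpAS homozygotes instead, staining once to confirm that hemocytes are absent, including from the head.

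Keep driver-only and srpAS controls in every run, and scale between them. If the 15% shift is in raw values, scaling may already absorb it. If it persists after scaling, increase to 15 or so embryos per control, since noise in either mean moves every score.

With multipoint imaging, run four or five lines a night at ten embryos each, and test each on two days. Set the hit threshold from your control scatter beforehand, and save full traces and a second hairpin for the hits.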